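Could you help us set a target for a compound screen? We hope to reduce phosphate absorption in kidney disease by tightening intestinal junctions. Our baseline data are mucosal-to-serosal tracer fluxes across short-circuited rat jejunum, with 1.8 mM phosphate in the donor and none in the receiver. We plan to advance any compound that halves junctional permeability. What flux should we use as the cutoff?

Measure the opposite direction before fixing a cutoff. Your baseline may include substantial transport through cells, since even a sparse, saturated carrier can rival diffusion at 1.8 mM. If it contributes half, a compound that meets your goal would lower total flux by only a quarter, and a cutoff at half of baseline would reject it.

First, mount matched tissues at zero voltage. Run one as before to get Jab. Give the other 1.8 mM labeled phosphate serosally, with a phosphate-free mucosal bath, to get Jba.

Next, put a confidence interval on Jab/Jba. If it sits tightly around one, halving your baseline is reasonable. If absorption is greater, estimate junctional permeability as Jba/C and active flux as Jab − Jba. Your cutoff is then half the vehicle Jba, measured in that reverse direction.

Finally, retest hits both ways. A selective junction tightener should reduce both fluxes equally and preserve their difference.

The directional evidence is sparse and comes from mice, so rely on your own rat pairs. Mount carefully, because edge leaks, like cellular secretion, inflate Jba.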